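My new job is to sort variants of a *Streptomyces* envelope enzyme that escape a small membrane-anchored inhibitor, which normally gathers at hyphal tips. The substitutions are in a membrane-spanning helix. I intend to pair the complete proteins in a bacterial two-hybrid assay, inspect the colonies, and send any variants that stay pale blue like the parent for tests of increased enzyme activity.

Matching pale blues would not establish retained binding. Resistant *Bacillus* FtsW variants keep their weak full-length colour with YneA while losing visible recruitment of the overexpressed inhibitor, and only on retesting with its transmembrane segment does the colour reveal weaker association. My enzyme might do likewise. I will first image tagged inhibitor in equally induced parent and mutants, with a tip marker and a blot for fusion integrity and abundance. If a stable fragment localizes alone, I will repeat the two-hybrid with it, alongside full-length and negative controls. Only variants that still recruit inhibitor go for activity tests.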